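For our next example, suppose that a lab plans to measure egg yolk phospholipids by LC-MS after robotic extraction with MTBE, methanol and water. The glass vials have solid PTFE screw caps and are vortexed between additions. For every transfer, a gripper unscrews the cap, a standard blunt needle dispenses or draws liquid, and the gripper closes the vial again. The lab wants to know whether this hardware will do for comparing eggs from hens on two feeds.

Some of you will hear MTBE, robot and blunt needle, and want to order new parts. Remember when that is warranted. If a needle repeatedly pierces PTFE/silicone septa on vials vortexed with MTBE, the extracts pick up intense polysiloxane contamination. Plain PTFE discs lower it more than 100-fold. Those discs then call for a conical side-port needle, because a blunt one occasionally cores them, and for an evaporation check, because they don't reseal.

Now follow the needle in our example. The cap is already off when it arrives. It pierces nothing, so it cannot punch out a fragment, and it leaves no hole for solvent to escape through later. The cap is also PTFE throughout. Whatever route siloxanes take out of a silicone backing, this closure has no such backing to supply them.

The lab should still carry a blank through the whole procedure, as for any extraction, since solvents, injection vials and the LC can contribute background. But a new extraction cap or needle tip has nothing to fix here. Keep the screw caps and the blunt needle, and extract the yolks as planned.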